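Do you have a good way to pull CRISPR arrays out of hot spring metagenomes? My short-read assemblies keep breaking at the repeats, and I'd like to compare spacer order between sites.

I'd recover the arrays directly from the reads with Crass, which finds repeat-containing reads and builds spacer adjacency graphs. Use adapter-trimmed reads, merge overlapping pairs and run each site separately. Also run MinCED or CRISPRCasTyper on your contigs, then use those repeats to fish out missed reads with BBDuk. MetaCRAST is useful for extracting spacers once you know the repeats.

Group by repeat, orient consistently and cluster spacers across all sites with CD-HIT-EST at about 90 to 95% identity so that they share identifiers. Then compare spacer content and adjacent pairs, subsampling to equal numbers of repeat-containing reads. A 150 base read usually links only two spacers, so trust unbranched paths supported by several reads. Branches often reflect real strain diversity, especially at the leader end, while the older trailer end is better for aligning sites.

For complete spacer order, use long reads. The cheap route for a few dominant organisms is PCR from the leader to the far flank followed by Nanopore sequencing, although this favours short arrays and can create chimeras. PacBio HiFi or Nanopore metagenomes are better if the flanks are unknown and you can get enough intact DNA.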